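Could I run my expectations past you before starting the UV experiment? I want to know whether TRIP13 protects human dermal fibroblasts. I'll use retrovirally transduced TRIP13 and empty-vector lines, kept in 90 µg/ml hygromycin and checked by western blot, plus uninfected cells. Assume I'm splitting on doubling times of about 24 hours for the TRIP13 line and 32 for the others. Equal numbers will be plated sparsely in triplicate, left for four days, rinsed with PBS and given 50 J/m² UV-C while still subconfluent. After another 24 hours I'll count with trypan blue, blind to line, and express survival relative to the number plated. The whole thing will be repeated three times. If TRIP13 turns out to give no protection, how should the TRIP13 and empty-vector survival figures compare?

Imagine TRIP13 appears protective in all three repeats, with a good western and blind counts, although it does nothing against UV. The step those checks cannot see is the four days between plating and irradiation, because your denominator is the number plated.

In 96 hours, the TRIP13 line doubles four times and expands 16-fold, while the controls double three times and expand 8-fold. You would therefore irradiate about twice as many TRIP13 cells. Staying subconfluent preserves that advantage, and a short attachment lag barely reduces it. If 30% of each line remained after UV, you would calculate 480% survival for TRIP13 and 240% for empty vector. Any division during the final day could widen the ratio towards 2.4, although 50 J/m² should largely arrest both lines.

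Hygromycin could also burden the transduced cells, but both lines receive it, so it matters little for this comparison. Agreement between empty-vector and uninfected cells would reassure you without exposing the growth difference.

With no protection at all, you should expect TRIP13 survival to look about twice that of empty vector, and both figures may exceed 100%. Count parallel wells of each line at irradiation and use those as your denominators, adjusting seeding so densities match on that day. Include mock-irradiated wells at 24 hours too, remembering that normalising only to those slightly penalises the faster line. Relative to the counts at irradiation, the two lines should then be about equal if TRIP13 gives no protection.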